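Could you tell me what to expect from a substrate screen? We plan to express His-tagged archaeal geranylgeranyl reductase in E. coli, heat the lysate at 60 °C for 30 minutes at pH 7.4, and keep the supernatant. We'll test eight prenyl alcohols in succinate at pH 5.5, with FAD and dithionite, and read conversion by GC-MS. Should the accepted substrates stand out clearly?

They may not. You would be selecting protein for staying dissolved in one solution and then putting it to work in another. A selection like that vouches only for its own conditions, and protein that passes can still fall out when the conditions change.

Your selection is the neutral heating, and your change is the succinate. Expect low conversions, with some accepted alcohols looking inactive. Heat may subtly damage the enzyme, or leftover host material may aggregate with it, but neither is proven.

The evidence is thin, but it concerns this very reductase: heat-enriched material largely precipitates at pH 5.5, while affinity-purified material stays dissolved. Skip the heating, bind the clarified lysate to cobalt resin, and wash with neutral buffer. Elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, since acidic elution lowers recovery. Acidify only as you assemble the reactions. Before screening, hold an aliquot under assay conditions, spin it, compare pellet and supernatant on a gel, and confirm turnover of a known substrate.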